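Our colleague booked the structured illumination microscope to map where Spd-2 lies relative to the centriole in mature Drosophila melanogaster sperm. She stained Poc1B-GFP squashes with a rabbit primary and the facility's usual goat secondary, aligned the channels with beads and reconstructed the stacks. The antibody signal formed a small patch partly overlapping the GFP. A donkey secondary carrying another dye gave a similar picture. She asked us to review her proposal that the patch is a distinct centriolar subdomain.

The images cannot yet support that proposal. A patch at or next to this centriole is just what most goat and donkey IgG conjugates produce with the primary left out. Higher resolution locates the bound dye more precisely without revealing why it bound, and her two secondaries may agree simply because both are IgG.

She should first image mature sperm treated with each secondary alone, keeping incubation, acquisition and reconstruction unchanged. Early spermatids are no substitute, as they can remain unlabeled.

She should then repeat the mapping with an alpaca VHH against rabbit IgG, or a secondary made of chicken IgY, at a dilution that leaves the nuclear base empty in the same control. Experience with these alternatives is limited, so that check is essential. Matched nonimmune rabbit IgG will help reveal sticking by the primary. Any surviving patch needs confirmation, for example with fluorescently tagged Spd-2, before she measures offsets.

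If the goat conjugate does label sperm alone, she can keep it as a rough landmark for the centriolar region.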